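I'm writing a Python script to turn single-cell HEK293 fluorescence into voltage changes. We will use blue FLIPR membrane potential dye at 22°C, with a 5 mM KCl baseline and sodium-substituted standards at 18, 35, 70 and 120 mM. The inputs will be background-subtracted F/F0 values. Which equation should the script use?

Use a Nernst fit, since Goldman-Hodgkin-Katz with literature permeabilities undershoots by a third to a half in some HEK cultures. For each preparation's four raised standards, run `z, a = np.polyfit(np.log(K/5), np.log(ratio), 1)`. Convert responses with `dV = 25.4/z * np.log(response_ratio)`.

Potassium does not dominate every HEK culture, so compare z with 0.7. At 1 or above, underestimation is plausible, while far below 0.6 you risk overestimating twofold or more. Have the script return millivolts for straight fits near 0.6–0.7 and require electrical verification otherwise.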